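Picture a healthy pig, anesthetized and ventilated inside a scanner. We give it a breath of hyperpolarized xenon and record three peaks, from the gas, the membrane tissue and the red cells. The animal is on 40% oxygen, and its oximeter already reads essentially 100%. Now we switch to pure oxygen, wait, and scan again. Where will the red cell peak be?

Expect it about 2 ppm lower, with the membrane peak where it was. Reasoning from human blood, you would say that the shift climbs with saturation and has no room left to climb. But pigs run the other way, and their shift seems to keep dropping even when arterial hemoglobin is full. So draw arterial blood before each scan, plot the shift against oxygen pressure, and build your curve from pigs alone. The evidence is still slim, so switch back to 40% and see whether the peak comes back.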